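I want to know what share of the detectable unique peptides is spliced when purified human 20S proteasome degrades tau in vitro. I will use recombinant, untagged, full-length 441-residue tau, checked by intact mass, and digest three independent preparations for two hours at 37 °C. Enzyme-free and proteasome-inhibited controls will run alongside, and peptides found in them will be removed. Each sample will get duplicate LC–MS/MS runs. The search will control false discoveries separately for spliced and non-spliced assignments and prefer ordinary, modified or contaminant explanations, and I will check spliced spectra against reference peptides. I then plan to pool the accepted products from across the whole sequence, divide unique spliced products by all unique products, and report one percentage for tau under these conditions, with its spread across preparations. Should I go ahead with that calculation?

The denominator is the set of unique peptides that remain after two hours, are recovered, and give an identifiable spectrum. Very short or very hydrophilic products will drop out, and a rare peptide counts as much as an abundant one. That would matter if I were claiming a fraction of product mass or of cleavage events, but my question is about detectable unique peptides, so the ratio fits.

Could something in the substrate pass as splicing? Recombinant tau can carry truncated chains and host proteins, and their digestion products would be absent from both controls. Truncated tau still gives contiguous tau sequences, though, and host peptides should go to the contaminant explanation. A chain with an internal deletion is more awkward, since ordinary cleavage would release an apparent splice junction that even matches its reference peptide. Intact mass argues against any substantial amount of that species. It cannot exclude traces, but I have no reason to expect enough different deletions to move a count across the whole protein.

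Subtracting control peptides could remove a few real products if inhibition is incomplete. Those would probably be the most abundant ordinary ones, but each counts only once, so I expect little effect. Tau's repeats may leave some peptides with several possible origins. That would complicate a map of splice sites, yet a unique sequence still counts once wherever it arose. Likewise, some regions may splice more readily than others without making the overall share misleading, since I am using the full protein and claiming nothing about uniformity.

The largest threat is the enormous number of candidate spliced sequences, which invites chance matches. Separate error control, priority for simpler explanations and reference spectra address that directly. Duplicate runs give each preparation the same opportunity to reveal faint products, and the three preparations supply the spread.

I am reasonably confident that nothing here undermines the number as I have defined it. I will go ahead with the calculation and report the percentage for tau under these conditions, with its spread across preparations.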